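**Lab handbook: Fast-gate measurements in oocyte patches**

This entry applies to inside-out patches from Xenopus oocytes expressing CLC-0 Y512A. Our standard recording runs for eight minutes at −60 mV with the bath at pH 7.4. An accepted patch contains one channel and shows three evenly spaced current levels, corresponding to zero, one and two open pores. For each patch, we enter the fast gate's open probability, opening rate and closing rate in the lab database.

A hasty analysis will underestimate open probability and opening rate while leaving the closing rate looking normal. Y512A still closes its slow gate roughly once per second under these conditions. By calculation, slow closures occupying 10% of the time turn a true Po of 0.6 into 0.54 and lower the opening rate by about 20%.

1. **Inspect a copy filtered at 5 Hz.** This suppresses fast gating and exposes slow closures.
2. **Idealize a separate 100 Hz copy into three levels.** Fast events need this bandwidth.
3. **Plot the cumulative zero-current dwell distribution semilogarithmically.** Fit the initial straight portion for τ₀, usually about 10 ms. A tail above the line indicates slow closures.
4. **Set a cutoff at 5τ₀, about 50 ms.** This matters most, because some slow closures last under 200 ms and escape inspection. It costs under 1% of true fast closures. Reassess it whenever voltage, chloride, pH or temperature changes.
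5. **Remove each longer zero-current event completely.** Its duration, entry and exit must all go, or they will be credited to the fast gate.
6. **Calculate from what remains.** With Tᵢ as time at level i and Nᵢⱼ as transitions from i to j, use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach the dead time.
7. **Check for leftovers, since the briefest survive any cutoff.** Occupancies should match (1−Po)², 2Po(1−Po) and Po², τ₀ should approximate 1/(2α), and N₁₂/T₁ should agree with α. Otherwise, fit explicit inactivated states.
8. **Repeat with cutoffs from 4τ₀ to 10τ₀.** Report the sensitivity and the fraction of time excluded so others can judge the estimates.

Prefer C212S for new projects. It is much cleaner here, but the evidence covers only one voltage, so confirm this with step 1.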